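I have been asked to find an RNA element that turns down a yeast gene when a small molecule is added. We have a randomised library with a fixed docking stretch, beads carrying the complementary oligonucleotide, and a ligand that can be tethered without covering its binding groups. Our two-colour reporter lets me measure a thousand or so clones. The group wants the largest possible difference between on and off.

My first thought is Capture-SELEX, since release from the beads rewards a change in shape. But what must an RNA do to get onto them? It must expose its docking stretch. Any aptamer that folds that stretch into itself washes away, and it could be my best regulator.

So I need a separate column arm, where binding to ligand-coupled resin is enough. I will split the library, run about seven capture rounds and ten column rounds, and archive each. Capture rounds five and seven and column rounds six, eight and ten go into the reporter's 5′ UTR. After presorting for expression, I will test about 100 clones per pool, dividing normalised expression without ligand by that with ligand.

The column pools may look dead, because nothing there rewards switching. I must keep screening them anyway. Once capture hits repeat, all my remaining wells go to late column clones, and I will retransform any outliers.

There is little evidence on how often this pays off. Testing whether my column hits hybridise to the oligonucleotide will show whether capture could have found them.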